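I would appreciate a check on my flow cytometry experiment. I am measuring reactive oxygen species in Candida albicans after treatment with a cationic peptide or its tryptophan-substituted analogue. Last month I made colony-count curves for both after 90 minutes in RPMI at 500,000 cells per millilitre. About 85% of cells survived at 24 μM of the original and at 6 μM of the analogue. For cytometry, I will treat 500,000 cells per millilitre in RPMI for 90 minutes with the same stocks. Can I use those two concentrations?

The usual approach is to take doses from an existing killing curve, and its flaw is that the curve may describe different conditions from the experiment. This matters when low-salt buffer results guide overnight growth in medium. One analogue may then need tens of times its buffer killing concentration, while a salt-tolerant relative stops a dilute culture with no increase and must be dosed lower still.

Your curves came from RPMI, however, with the planned density and exposure time. Each peptide's response to salt is already counted, so go ahead.

1. Treat with 24 μM of the original and 6 μM of the analogue, without scaling either dose.
2. Include untreated cells, unstained cells and a positive control for your oxidation probe.
3. Add a compatible membrane integrity dye and measure the oxidation signal in intact cells.
4. Plate an aliquot at 90 minutes to confirm that survival is close to what you expect.

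You would need new curves if you later moved to longer incubations, denser cultures or biofilms.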